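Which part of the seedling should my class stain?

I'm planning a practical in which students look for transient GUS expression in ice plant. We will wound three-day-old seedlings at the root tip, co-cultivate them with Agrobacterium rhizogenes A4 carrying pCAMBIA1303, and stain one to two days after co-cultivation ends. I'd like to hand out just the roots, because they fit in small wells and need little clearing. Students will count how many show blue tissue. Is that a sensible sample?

**Best answer**

Yes, roots are a sound choice for your setup.

They are a poor choice when three- to five-day-old ice plant seedlings are infected with A. tumefaciens EHA105 carrying pBISN1. In that combination, removing the root tip increases the share of seedlings that stain, but the blue is mainly in the cotyledons and the roots have none. A class given those roots would think the infection had failed.

You are using A. rhizogenes A4 with pCAMBIA1303. With that strain and vector, both roots and cotyledons of wounded three-day-old seedlings stain one to two days after co-cultivation. Your age, timing and tissue all match, so you can run an ordinary root stain.

1. Sow so that the seedlings are three days old on infection day, and keep some uninfected for comparison.
2. Wound the root tips and co-cultivate with A4 carrying pCAMBIA1303, following your usual procedure.
3. Wash the seedlings thoroughly and move them to your recovery medium. The GUS gene in this vector has no intron, so leftover bacteria can contribute colour.
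4. Collect the roots one to two days after co-cultivation ends. Arrange the class around that window, because the staining is transient and is much weaker or gone after a week.
5. Put one root in each well, cover it with X-Gluc staining solution, and incubate at 37 °C for your normal staining time. Treat the uninfected roots identically.
6. Rinse the roots and have students examine them under a microscope, looking for blue within the root tissue.
7. Have them divide the number of stained roots by the number examined, and report this as the share of seedlings with visible root staining.

You have no need to switch to cotyledons or add a preliminary comparison of organs. Keep your schedule and give the students the roots.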